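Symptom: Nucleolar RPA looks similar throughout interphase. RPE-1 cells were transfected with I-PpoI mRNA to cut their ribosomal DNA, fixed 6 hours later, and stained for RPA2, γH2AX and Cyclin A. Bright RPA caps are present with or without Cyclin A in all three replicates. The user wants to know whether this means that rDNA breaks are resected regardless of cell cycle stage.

G1 cells start gaining nucleolar RPA about 4 hours after transfection, whereas the first 2 hours of signal belong almost entirely to S/G2. A 6-hour sample can therefore hide the dependence, however often you repeat it.

Remedy: Fix at 0, 1, 2, 4 and 6 hours, and judge cell cycle control at 1–2 hours. If you can afford just one sample, take it at 2 hours. Verify that early γH2AX is comparable in both Cyclin A groups. Score RPA within and around nucleoli, using inactive I-PpoI to set the cutoff. For each group, plot RPA-positive damaged cells divided by all damaged cells against time. Confirm that CtIP depletion lowers the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.

If an early gap later closes, report stage-dependent prompt resection and, separately, delayed G1 resection. Recutting may keep breaks open until G1 cells process them, but this is untested, and G1 resection could simply be slow. For now, your slides show only that both groups can acquire RPA by 6 hours.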